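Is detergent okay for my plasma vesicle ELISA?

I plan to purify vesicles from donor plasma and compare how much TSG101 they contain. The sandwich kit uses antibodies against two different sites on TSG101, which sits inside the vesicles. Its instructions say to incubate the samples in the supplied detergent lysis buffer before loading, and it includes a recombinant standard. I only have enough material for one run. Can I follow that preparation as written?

Yes. Detergent can mislead when you detect plasma vesicles through two surface proteins and expect lysis to erase the signal. Tween-20 can increase that reading, tempting people to dismiss real vesicles as nonspecific binding.

Your antibodies both bind a single internal protein. You are opening the membrane so that they can reach it, and no conclusion depends on the signal disappearing. Detergent lysis is appropriate for that job. Give your blanks and recombinant standards the same final detergent concentration as the samples, and follow the kit's instructions.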